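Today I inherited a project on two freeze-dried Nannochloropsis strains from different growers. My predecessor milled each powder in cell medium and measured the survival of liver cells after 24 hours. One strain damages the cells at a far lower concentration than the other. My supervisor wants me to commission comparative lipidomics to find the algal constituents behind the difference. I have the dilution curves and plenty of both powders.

Before paying to explain this gap, I need to know that it belongs to the algae. Each grower's medium will have left residues during drying, and direct milling put those into the extracts. Washable material can shift a tolerated dose by a factor of a few or of many hundreds, enough to create the whole difference. Lipidomics would still find differences, and I might chase irrelevant ones.

I cannot spin or filter dissolved residues out of the old lysates, and normal osmolality would not clear them of suspicion. I must wash both powders before disruption.

1. I will gently suspend 1 g of each in isotonic culture medium to make 10 mL, keeping the cells whole.
2. I will pellet them at the lowest speed that works, save the supernatant, and repeat with fresh medium.
3. I will bring each back to 10 mL, bead-homogenise at 4°C and confirm breakage under the microscope. Unwashed portions will be milled alongside.
4. I will remove beads and debris at 200 × g for 10 minutes, since harder spins could lose lipophilic material, and freeze aliquots at −70°C.
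5. I will titrate all extracts for the full 24 hours, tenfold from 1% to 0.0001%, then more finely near each threshold. The dose in % w/v is 100 × starting grams ÷ millilitres of homogenate ÷ dilution factor.
6. I will test the supernatants at matching powder-equivalent doses, washing again if the last is toxic. I will also compare their protein and pigment with the extracts, because leaky algae could yield a depleted extract that merely looks gentler.
7. For follow-up work, I will use half each washed limit and confirm viability.

If the gap survives, lipidomics is reasonable. If it closes and the washes are toxic, I should investigate those instead. Salts would be my first guess, but that explanation is unproven, and soluble algal compounds remain possible.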